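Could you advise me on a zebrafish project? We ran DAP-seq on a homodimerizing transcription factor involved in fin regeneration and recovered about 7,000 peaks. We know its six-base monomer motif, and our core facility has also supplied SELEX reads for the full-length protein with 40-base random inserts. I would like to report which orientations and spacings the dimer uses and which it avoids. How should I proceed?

Count consensus pairs for separated halves, but leave empty results at overlaps or 0–1 bp gaps unresolved. A tightly packed subunit may prefer different bases, hiding even the commonest dimeric site from that search.

Build full-length matrices from enriched SELEX seeds and their single-mismatch neighbors, forcing neither half to match the monomer. Scan real and shuffled peaks. If an enriched matrix has an altered half, change that half's informative bases and rescan. Hits should fall sharply; otherwise the normal half may explain the enrichment. Evidence comes from plant MYBs, so check your protein by gel shift against a single-site probe.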